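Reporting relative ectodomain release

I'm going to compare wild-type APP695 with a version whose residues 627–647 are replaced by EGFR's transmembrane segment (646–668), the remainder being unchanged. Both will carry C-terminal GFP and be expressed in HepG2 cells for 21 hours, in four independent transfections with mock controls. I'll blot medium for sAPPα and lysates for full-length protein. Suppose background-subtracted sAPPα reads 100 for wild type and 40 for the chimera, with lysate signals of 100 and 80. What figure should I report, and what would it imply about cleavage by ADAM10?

Released ectodomain should be compared with the amount of substrate expressed. Wild type gives 100/100 = 1.0 and the chimera gives 40/80 = 0.5. The raw 60% fall therefore becomes a 50% fall after allowing for expression, provided the blots are in their linear range and mock subtraction removes endogenous sAPPα.

One possible concern is that the new segment inverts the protein and hides the cleavage site in the cytosol. Explaining the result this way would require about half the molecules to be inverted. However, APP's orientation is set by its cleavable N-terminal signal peptide, which sends the ectodomain into the ER lumen before the transmembrane segment is made. That signal and the basic residues on the cytoplasmic side are retained, and the replacement is itself a stop-transfer segment from a type I protein. Substantial inversion is therefore very unlikely. The α-cleavage site, after residue 612, and the neighbouring sequence usually used to detect sAPPα are also untouched.

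A more relevant limit is that lysate signal includes protein that has not reached the protease. Halving delivery to the surface could halve release without altering cleavage of the molecules that arrive. The retained cytoplasmic sorting signals argue against a gross defect, but transmembrane segments can influence sorting. This affects the proposed mechanism while leaving the release measurement valid.

The figure to report is sAPPα release of 50% of wild type, normalised to cellular full-length APP, calculated within each transfection and then summarised across the four. It implies that APP's native transmembrane segment favours α-shedding but is not essential for it. This is consistent with less efficient cleavage by ADAM10, the main constitutive α-secretase, but does not demonstrate lost binding or a halved catalytic rate. A more specific claim would need comparable surface levels by biotinylation and confirmation of ADAM10 dependence by selective inhibition or knockdown.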